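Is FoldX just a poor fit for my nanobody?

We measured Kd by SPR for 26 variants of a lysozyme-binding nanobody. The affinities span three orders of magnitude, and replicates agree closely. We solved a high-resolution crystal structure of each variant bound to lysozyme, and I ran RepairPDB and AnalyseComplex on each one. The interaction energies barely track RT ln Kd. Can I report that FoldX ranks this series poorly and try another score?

Best answer: Yes. I would hesitate if you had generated the mutant complexes from a template. A weak correlation could then come from the program that built them, even after repair and averaging, and you would need to try a second builder, such as Rosetta, before blaming FoldX. But you scored each variant's own crystal structure, so there is no such builder to swap. Report the correlation with a confidence interval from resampling the variants, restrict your claim to this series, and try other scores on the same coordinates.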